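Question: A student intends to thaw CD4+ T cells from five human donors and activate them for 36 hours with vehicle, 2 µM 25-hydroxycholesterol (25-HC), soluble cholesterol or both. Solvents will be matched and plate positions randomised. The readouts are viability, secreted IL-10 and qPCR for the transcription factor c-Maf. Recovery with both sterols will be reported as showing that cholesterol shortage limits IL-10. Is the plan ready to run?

Model answer: All the readouts concern consequences of the inhibitor, and none reports on the pathway that it inhibits. That matters in any rescue experiment, because consequences disappear both when a block is circumvented and when it is removed. Only the first tells us what the cells were missing.

The student assumes that 25-HC will go on repressing sterol synthesis, leaving added cholesterol as the sole explanation for recovery. Yet under these conditions soluble cholesterol restores SREBP-2 target expression, where ordinary feedback would have it deepen the repression. Why is not understood. The plan is thus likely to deliver a convincing rescue and an unsupported claim of shortage. Recovery of c-Maf would add only a candidate mediator.

The plan will be ready once it tests the block in the rescued cells. Using the cDNA already planned, add LDLR, HMGCS1, FDFT1 and DHCR7 in all four conditions, and divide each 2^(−ΔCt) by the same donor's vehicle value. Any claim of depletion also needs a measurement of cellular cholesterol. Finally, rewrite the reporting rule. Continued repression with restored IL-10 indicates probable bypass. If both recover, report that cholesterol counteracted 25-HC and that IL-10 tracked expression of the biosynthesis pathway.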